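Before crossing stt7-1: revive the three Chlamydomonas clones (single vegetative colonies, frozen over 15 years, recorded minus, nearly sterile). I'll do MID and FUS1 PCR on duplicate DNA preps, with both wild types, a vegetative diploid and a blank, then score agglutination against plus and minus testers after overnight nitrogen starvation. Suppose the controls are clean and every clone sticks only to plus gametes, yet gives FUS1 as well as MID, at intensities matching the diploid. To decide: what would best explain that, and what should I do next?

Let's put the two observations side by side. MID marks the minus locus and FUS1 the plus locus, so our DNA contains both, yet the cells behave as minus. When both loci share a cell, MID dominates, giving exactly that behaviour.

If we were wrong despite clean controls, where would it have happened? Bulk PCR cannot tell whether two markers came from the same cell, so we could have mixed stocks. But matching the diploid's bands would suggest a substantial plus population, even allowing for endpoint PCR being only roughly quantitative. Those cells should stick to the minus tester and make the starved culture clump by itself. We would need plus cells unable to agglutinate, persisting at similar proportions in all three single-colony isolates. That is unlikely.

We could also have a haploid with an extra copy of the mating-type chromosome, or part of it. These tests cannot exclude that, but one extra chromosome explains near sterility less well than diploidy does. A diploid crossed with a haploid mates normally, then undergoes triploid meiosis and leaves mostly inviable progeny.

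Our best explanation is therefore that the clones are mt+/mt− diploids or near-diploids, recorded as minus because they mate that way. Next we measure DNA content by flow cytometry against the haploids and the diploid, repeating the PCR on a few fresh subclones as we go. Sequencing depth would reveal any additional aneuploidy. If diploidy is confirmed, we should use a verified haploid stt7 allele, or make one, for the cross.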